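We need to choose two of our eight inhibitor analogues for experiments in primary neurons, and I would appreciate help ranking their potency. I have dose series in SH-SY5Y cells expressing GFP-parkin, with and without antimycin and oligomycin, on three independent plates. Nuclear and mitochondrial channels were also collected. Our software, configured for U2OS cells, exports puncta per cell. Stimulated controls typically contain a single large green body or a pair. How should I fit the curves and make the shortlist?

Change the response you fit before ranking anything. An analogue could remove much of the parkin from a large body while leaving its count at one. Curves built on counts could then make a useful inhibitor look weak, even with well-separated controls.

1. Review the segmentation in stimulated and unstimulated controls. Raise any size limit that discards large bodies.
2. Export two new values per cell. Total area is the sum of all punctum areas. Relative intensity is mean punctum fluorescence divided by mean fluorescence in that cell's remaining cytoplasm, which helps correct for expression. Cells without puncta get zero area and no ratio, so record their percentage at each dose.
3. Designate these as the main readouts now, before seeing which analogues they favor.
4. Summarize each well and assess control separation as (median₁ − median₂)/√(MAD₁² + MAD₂²). The groups are stimulated and unstimulated wells, and each MAD is 1.4826 times the median absolute deviation across wells. Ideally, confirm that a weaker stimulus gives intermediate values.
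5. Run a short time course. These cells may recruit more slowly than U2OS cells, and an analogue may only delay recruitment.
6. Examine the unstimulated dose series for effects of the compounds alone. Use nuclear counts to flag toxicity, and inspect the mitochondria, since altered clustering can change area by itself.
7. Fit area and intensity separately against log concentration for each plate, using a four-parameter logistic curve where the data define both plateaus. Treat ratios cautiously at doses where few cells retain puncta. Report midpoints, maximal effects and variation between plates, with counts alongside.

Shortlist the analogues that reproducibly lower both measures at the lowest nontoxic concentrations. Evidence for this choice of readout is narrow and comes from overexpressed, tagged parkin, so rely on your own control checks and inspect the morphology again in neurons.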